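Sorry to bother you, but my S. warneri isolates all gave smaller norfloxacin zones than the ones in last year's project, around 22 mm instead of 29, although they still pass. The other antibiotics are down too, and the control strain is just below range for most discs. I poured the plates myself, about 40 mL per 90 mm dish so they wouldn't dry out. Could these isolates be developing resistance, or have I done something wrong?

Your plates are almost certainly too deep, which is easy to fix. In a 90 mm dish, 40 mL gives over 6 mm of agar, whereas disc testing needs 4.0 mm, give or take 0.5 mm. In deeper agar, more antibiotic diffuses downwards and the zones shrink. Your control strain and the other antibiotics have shifted too, which points to the method and gives no reason to suspect new resistance.

Pour fresh Mueller-Hinton plates with 25 mL each, measured with a sterile pipette, on a level surface. Dishes vary in internal diameter, so cut through one set plate and check the depth with a ruler. To stop them drying out, store them inverted in sealed bags in the fridge, then let them reach room temperature and make sure the surface is dry before use.

The quickest check is to spread one suspension of the control strain on an old plate and a new one, using the same discs. Add a bought plate if you can get one. If the control comes back into range at the correct depth, you have your answer overnight.

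If the zones are still small, check the inoculum next, because a heavy one has the same effect. Use a 0.5 McFarland suspension from an overnight culture, ideally within 15 minutes. Apply the discs within 15 minutes of swabbing, start incubation within another 15, and read after 16 to 20 hours at 35 °C. After that, try fresh disc cartridges, warmed to room temperature before opening so that condensation doesn't spoil them, and then another batch of medium.

Don't use the current results or try to correct them mathematically, even the passes, because the control was out of range. Repeat the isolates on the new plates, alongside a few of last year's if they were frozen. Only an isolate that still gives a clearly smaller zone with the control in range would be worth following up with an MIC.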